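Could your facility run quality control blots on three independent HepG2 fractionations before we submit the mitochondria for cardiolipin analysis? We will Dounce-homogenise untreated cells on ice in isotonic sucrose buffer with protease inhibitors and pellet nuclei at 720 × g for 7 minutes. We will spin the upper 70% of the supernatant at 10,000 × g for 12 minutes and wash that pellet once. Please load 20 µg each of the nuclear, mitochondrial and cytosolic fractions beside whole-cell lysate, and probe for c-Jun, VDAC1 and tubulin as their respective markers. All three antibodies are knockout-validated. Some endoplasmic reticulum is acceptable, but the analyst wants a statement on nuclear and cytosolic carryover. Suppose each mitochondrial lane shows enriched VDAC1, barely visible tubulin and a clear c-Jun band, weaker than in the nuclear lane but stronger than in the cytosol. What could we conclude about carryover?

The tubulin result would be the easier one to interpret. Microtubules largely disassemble on ice, so tubulin should follow the soluble material, and a barely visible band beside a strong cytosolic one would indicate little cytosol in your washed pellet. Enriched VDAC1 would confirm that you had concentrated mitochondria, although it says nothing about what came with them.

For c-Jun, knockout validation makes a cross-reacting band unlikely. Trapped cytosol would not explain it either, since the band is stronger than in the cytosolic lane and tubulin is nearly absent. Intact nuclei should mostly pellet at 720 × g, and taking only the upper 70% protects against disturbing them. However, Dounce homogenisation can break some nuclei, and their fragments could escape the first spin and sediment in the second.

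Does c-Jun faithfully track those fragments? It is a transcription factor that binds DNA reversibly, so it can leave nuclei during homogenisation and associate with other material, and a pool already associated with mitochondria cannot be excluded. Your pellet could therefore contain c-Jun with very little chromatin or nuclear envelope. Equally, fragments that had lost their c-Jun would go undetected. The antibody identifies the protein without telling us how it arrived, and three matching preparations would not separate these explanations.

Nor can the band intensities give a percentage. Twenty micrograms is a much larger share of a small mitochondrial pellet than of the protein-rich cytosol, so a faint cytosolic band could represent more c-Jun in total. Reading the mitochondrial band as contamination could send you into extra purification, sacrificing material needed for cardiolipin analysis without good cause.

We can run the blots, and with that pattern I would confidently report mitochondrial enrichment with low cytosolic carryover, leaving nuclear carryover undetermined. To give the analyst that second statement, let us probe the same fractions for histone H3 and lamin B1, which stay with chromatin and the nuclear lamina. If both are scarce, you can report low nuclear carryover despite the c-Jun.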